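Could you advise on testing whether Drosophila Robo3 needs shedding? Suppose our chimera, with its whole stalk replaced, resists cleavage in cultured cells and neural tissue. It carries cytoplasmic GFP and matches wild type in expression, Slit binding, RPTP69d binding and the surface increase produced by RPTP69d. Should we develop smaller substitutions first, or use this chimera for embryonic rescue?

A sizeable replacement aimed at one event raises the question of what else it breaks, because shared parts can fail together. Mutating an intramembrane protease's catalytic residues, for instance, can also release a protected partner, making cutting seem responsible for the protection.

That error needs a second function to be lost. It threatens when Robo3 receives the Frazzled fibronectin domains used for Robo1: in cultured cells, cleavage persists while detectable binding to RPTP69d, which raises surface levels, disappears.

Your chimera, however, resists cutting and keeps its ligand binding, partner binding and surface regulation. Those are exactly the properties for which you would screen smaller substitutions. Use it, and compare its rescue with wild type as usual.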